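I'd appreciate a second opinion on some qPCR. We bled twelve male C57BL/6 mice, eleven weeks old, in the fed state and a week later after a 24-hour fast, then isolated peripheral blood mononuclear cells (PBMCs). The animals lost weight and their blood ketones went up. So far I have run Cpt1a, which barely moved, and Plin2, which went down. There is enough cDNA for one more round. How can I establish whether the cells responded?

Results like yours arise when markers suited to human PBMCs are applied to a successful mouse fast. PPARα targets go up in fasting people, but in mouse PBMCs at 24 hours you should expect Plin2 to fall, with no clear gain in Cpt1a or Slc25a20. Nothing here justifies discarding the samples.

Spend the remaining cDNA on Srebf1, Insig1 and Scd1, alongside your references. These report the SREBP-1 pathway, which is repressed when insulin declines, so each should be lower after fasting.

Take target Ct minus mean reference Ct for each bleed, and subtract the fed result from the fasted one to get ΔΔCt. If 2^(−ΔΔCt) is below one for all three genes across the twelve mice, that confirms a response alongside your weight and ketone data. Otherwise, ask whether the baseline mice had eaten, whether the transcripts were comfortably detectable and whether cell proportions shifted.

Experience differs among labs, so verify the pattern in your next cohort before making this panel routine.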